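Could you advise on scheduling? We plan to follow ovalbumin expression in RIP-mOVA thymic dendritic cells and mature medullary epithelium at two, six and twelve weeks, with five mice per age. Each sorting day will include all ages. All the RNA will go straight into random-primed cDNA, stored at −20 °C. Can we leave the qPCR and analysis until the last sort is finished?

Batch effects would worry most people, but having every age on every day takes care of them. I would look instead at the step that irreversibly merges different contributors into one total. Such a total overstates the component you want, and replication only makes the overstatement more precise. People estimating maximal glycolysis from acid output meet this when even sugar-free cells give a reading, probably through overestimation or an unidentified acid source, so their controls must run alongside.

Once you random-prime everything, your qPCR cannot tell Ova message from antisense RNA. You could chart apparent dendritic cell expression over three ages and have no RNA left to test it.

Expect to need that test. Ordinary qPCR is positive in multiple RIP-mOVA antigen-presenting subsets, possibly owing to antisense, although the same promoter in RIP-OVAhi gives signal only in mature medullary epithelium. Restriction must be verified by line and by strand.

Schedule a pilot first, with nontransgenic negatives. Copy sense RNA using the reverse primer and antisense using the forward primer, and include enzyme without primer. Switch to tagged primers if self-priming is substantial, and check against sense-RNA in situ hybridisation. Then freeze enough RNA from every sort for those three reactions, run them together at the end with standard curves, and analyse sense copies and sense fraction by age.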